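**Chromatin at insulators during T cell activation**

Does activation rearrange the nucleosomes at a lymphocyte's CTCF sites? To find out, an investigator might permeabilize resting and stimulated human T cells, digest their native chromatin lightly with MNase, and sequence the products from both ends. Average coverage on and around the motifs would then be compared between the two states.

Such comparisons conventionally count 130–200 bp fragments as nucleosomes. At CTCF sites, however, that range can capture part of a central population of about 122–137 bp. Laboratories differ on whether central signal represents bound factor or a fragile nucleosome, so a change in it cannot simply be called a change in occupancy.

Begin by plotting fragment length against distance from the motif in both states. Where a central cluster enters the window, draw the flanking arrays from fragments of about 162–188 bp and follow the center separately. Let the plot fix the exact limits, since these values are established only for averaged profiles of one iPSC line and its neural progenitors.

The narrower selection may miss fragile nucleosomes, so an empty center does not establish naked DNA. Identification requires H3 ChIP after light and heavier digestion, together with CTCF ChIP in resting and stimulated cells.

In practice, retain the conventional range when nothing intrudes. Otherwise separate the populations, and obtain the ChIP before concluding that activation displaces either histones or CTCF.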